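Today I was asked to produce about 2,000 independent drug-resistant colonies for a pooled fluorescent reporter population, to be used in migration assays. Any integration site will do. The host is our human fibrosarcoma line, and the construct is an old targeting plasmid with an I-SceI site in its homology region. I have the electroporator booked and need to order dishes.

Even without needing targeting, I could lose colonies by doing the customary digest. In these cells, intact plasmid cleaved after entry can integrate about three times as often as pre-cut plasmid. I'll co-deliver circular donor with a few micrograms of messenger RNA encoding nuclear I-SceI.

Dishes equal colonies wanted divided by the product of integration frequency and viable cells per dish. Assuming 0.001 and 100,000, I need 20, against nearly 60 after digestion. Those rates may not transfer to my construct, so I'll try both preparations on a small scale before ordering.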